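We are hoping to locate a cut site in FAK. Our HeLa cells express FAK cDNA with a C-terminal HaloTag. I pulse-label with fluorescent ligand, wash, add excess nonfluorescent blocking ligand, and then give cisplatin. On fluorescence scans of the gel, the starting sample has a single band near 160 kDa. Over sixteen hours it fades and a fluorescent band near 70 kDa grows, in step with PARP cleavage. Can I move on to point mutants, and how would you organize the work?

Yes, go ahead with mapping. Opposing band changes can mislead when an antibody sees both old and newly made protein, because DNA damage can induce the short FAK-related protein FRNK while FAK is lost independently. Your fluorescence, however, marks only molecules made before cisplatin was added, and those began as one full-length band. The smaller fluorescent species therefore came from the parent.

1. Establish the protease class. Repeat the chase with vehicle, cisplatin, and cisplatin plus QVD-OPh, using PARP to confirm inhibition. Loss of the fragment supports caspase dependence. If it persists, examine other proteases, such as calpains, before choosing residues.
2. Estimate the position. The tag contributes about 33 kDa, leaving roughly 35 to 40 kDa of FAK. At about 110 Da per residue, the cut lies some 320 to 360 residues from FAK's C terminus. Gel mobility is approximate, so search generously on either side.
3. Narrow the candidates. List aspartates in plausible caspase motifs within that region. If you have enough material, immunoprecipitate the fragment and identify its N terminus by mass spectrometry.
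4. Change each candidate aspartate to alanine in your tagged construct. Check that every mutant has expression and localization similar to the wild type, since misfolding could also alter cleavage.
5. Repeat the same labeling and treatment. The right mutation should remove the fluorescent fragment while PARP is still cleaved. If a slightly different fragment appears, a neighboring site may be in use, so test a double mutant.
6. Digest isolated wild-type and mutant proteins with recombinant caspase-3 to see whether that enzyme can cut the site directly.

Quantify both fluorescent bands against the vehicle chase. The labeled parent will decline somewhat through ordinary turnover even when its cleavage site is gone, so judge the mutants chiefly by whether the fragment forms.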